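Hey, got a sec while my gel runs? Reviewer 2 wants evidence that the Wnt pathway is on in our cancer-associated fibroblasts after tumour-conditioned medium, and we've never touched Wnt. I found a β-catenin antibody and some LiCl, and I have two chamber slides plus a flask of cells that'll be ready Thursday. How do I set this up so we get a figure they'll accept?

Use the slides for the nuclear-to-cytoplasmic β-catenin ratio. Tumour-conditioned medium often contains TGFβ, which can raise β-catenin throughout a fibroblast, nucleus included, without activating Wnt targets. TGFβ may activate the pathway in some cells, so check yours with AXIN2 qPCR, which the reviewer will probably want anyway. Order primers today and keep some cells growing, since you'll need three independent experiments.

1. On Thursday, seed about 5,000 to 10,000 cells per well, assuming eight-well slides, aiming for 50 to 60% confluence at fixation. Seed a 12-well plate for RNA too.
2. On Friday, treat duplicate wells with control medium, conditioned medium and 20 mM LiCl as your positive control. Use the remaining wells for 20 mM NaCl and secondary-only staining. Match the control medium for serum and incubation time, and use your paper's conditioned medium dose.
3. Fix one slide at 6 hours and the other at 24, collecting RNA at both times. Use 4% paraformaldehyde for 15 minutes, then 0.1% Triton for 10.
4. Block in 3% BSA and apply primary overnight at 4°C, after checking it's validated for immunofluorescence (try 1:200). Follow with fluorescent secondary and DAPI.
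5. Take confocal sections through the nuclei with identical, unsaturated settings, choosing fields by DAPI. Measure mean intensity in the nucleus and a thin cytoplasmic ring in at least 100 cells per condition, using DAPI masks in Fiji. Subtract each compartment's secondary-only background, then divide nucleus by ring for each cell.
6. Repeat at the better time point with fresh batches of conditioned medium, ideally on different CAF isolates. Coverslips are fine when the slides run out.

The figure should show representative images, the ratio, both intensities and AXIN2, with statistics on experiment means rather than individual cells.

If LiCl does nothing, troubleshoot the assay before judging your medium. CHIR99021 at 3 µM is a cleaner positive control. If LiCl works and conditioned medium raises neither the ratio nor AXIN2, you have no evidence of canonical activation, even with brighter nuclei, so soften the claim.

If nuclear intensity, the ratio and AXIN2 all rise, add recombinant DKK1 (about 200 ng/ml) in the repeats to test whether the response depends on Wnt receptors. Use fresh conditioned medium where you can, and avoid making it serum-free, as Wnts lose activity quickly without serum.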